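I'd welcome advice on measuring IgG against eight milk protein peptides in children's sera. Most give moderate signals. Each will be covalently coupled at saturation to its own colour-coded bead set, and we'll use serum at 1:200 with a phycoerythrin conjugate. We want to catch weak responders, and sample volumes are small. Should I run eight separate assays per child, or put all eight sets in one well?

Combining tests raises the question of whether they will compete for something in fixed supply, which usually costs the weakest most. For peptides, that something is the coating surface. When they are intermingled on it, the signal typically drops below that of the serum's best peptide, even with ample antigen, probably because antibodies seldom find two matching copies within reach. Strong peptides cope, whereas moderate ones can lose positives. Experience differs among labs, so mixed coatings need their own cutoffs and a comparison with separate wells on the same sera.

Your beads each carry just one peptide. Putting other beads into the surrounding liquid leaves its density and its neighbours unchanged.

Put all eight sets in one well, use your normal multiplex controls, and save the serum.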